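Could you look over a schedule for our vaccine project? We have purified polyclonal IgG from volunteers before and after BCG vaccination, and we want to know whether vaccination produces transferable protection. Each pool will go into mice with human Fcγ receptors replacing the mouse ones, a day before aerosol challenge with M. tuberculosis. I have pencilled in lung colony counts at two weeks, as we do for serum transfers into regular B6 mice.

Plate the lungs at around three weeks, and repeat each IgG injection on day 10 to sustain exposure. Receptor-humanized mice can lag behind regular B6 in lung burden at week two without any treatment, then draw level by week four. Your pre-vaccination group could therefore be low enough to obscure a vaccine benefit. Three weeks should still precede the anti-human response, expected at four to five. This schedule rests on limited monoclonal work, so establish your polyclonal dose separately, verify that control counts comfortably exceed the detection limit, and compare harvest anti-human titers with baseline.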